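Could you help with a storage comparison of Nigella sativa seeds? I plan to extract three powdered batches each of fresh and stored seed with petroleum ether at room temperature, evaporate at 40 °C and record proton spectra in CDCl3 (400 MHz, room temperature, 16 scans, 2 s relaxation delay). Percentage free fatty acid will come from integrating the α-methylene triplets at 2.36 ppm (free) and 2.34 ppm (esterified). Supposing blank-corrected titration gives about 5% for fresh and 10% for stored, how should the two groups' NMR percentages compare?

At 400 MHz, 0.02 ppm is only 8 Hz, and the lines within each triplet are about 7.5 Hz apart. Two of the three free acid lines therefore lie almost on top of lines from the much larger ester signal, so no boundary can separate the triplets.

If you split the region at 2.35 ppm, the "free" window will contain roughly three quarters of the free acid signal plus a quarter of the ester signal. A true 5% would then read as roughly 27.5%, and a true 10% as roughly 30%. Small changes in the boundary or shimming could move the readings by as much as that gap.

You could instead integrate the outermost free acid line near 2.38 ppm, if it is resolved, multiply by four and divide by the whole α-methylene integral, checking the method against spiked oil.

As planned, though, the NMR percentages will not reproduce the twofold difference. Both will probably be much too high, with stored seed only slightly above fresh, so rely on the titration.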